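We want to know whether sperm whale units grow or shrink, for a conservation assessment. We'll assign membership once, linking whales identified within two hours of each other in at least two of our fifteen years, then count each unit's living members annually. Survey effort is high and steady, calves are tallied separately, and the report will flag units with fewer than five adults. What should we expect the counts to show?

They may look more reassuring than they should. You are applying a cumulative definition to individual years. Whenever ties are gathered across a whole record and never retired, companionship that develops late gets projected back to the beginning.

Suppose that two units of four adults gradually join. Your method lists one unit of eight from the first year, so neither is flagged and their merger disappears. Two matrilines that are often apart could likewise be counted as eight whales without any hint that they commonly travel in fours. Both joins can involve many links, so a search for one connecting whale won't protect you. I can't tell whether your population contains such cases, but any merger would overstate early unit size.

Look at each year's associations before settling membership. Within every provisional unit, compute daily half-weight indices from surface clusters, and use modularity above roughly 0.3 to pick out likely subdivisions. List the days that those subsets spend together and apart. If they just fluctuate, report one unit and the sizes of its modules. If they move from separate lives to nearly constant company, count the original units separately and state when they merged.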